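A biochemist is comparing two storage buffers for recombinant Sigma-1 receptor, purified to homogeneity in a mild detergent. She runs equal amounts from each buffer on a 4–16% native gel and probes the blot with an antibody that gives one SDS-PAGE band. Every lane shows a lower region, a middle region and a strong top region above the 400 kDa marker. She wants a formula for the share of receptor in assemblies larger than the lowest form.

The formula follows from what can bind antibody in a lane. In general, a region's intensity is the sum of receptor signal, signal from other sample components and local membrane background.

The second term matters when a native gel is heavily loaded with RIPA cell lysate. There, a strong top band can persist in knockout cells and must be left out. This sample, however, is purified to homogeneity, so there is no lysate material to supply that term. Large assemblies can be real in purified receptor, and ordinary densitometry of all three regions is appropriate.

1. Choose an unsaturated exposure within the linear range, so that intensity tracks the amount of bound antibody.
2. Draw the same top, middle and lower boundaries in every lane, so that the buffers are compared on equal terms.
3. Subtract local membrane background from each region. What remains is receptor signal, which we call H, M and L respectively.
4. Write each signal as k times the amount of receptor in that region. If transfer and antibody binding are similar across forms, k is shared, and total receptor is (H + M + L)/k.
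5. Divide the amount in the larger forms, (H + M)/k, by that total. The constant cancels, leaving the desired share, (H + M)/(H + M + L). The share in the largest assemblies alone is H/(H + M + L).
6. Calculate these values within each lane, and compare their means and spread across independently prepared samples in each buffer. Small loading differences cancel, so no separate denaturing blot is needed for normalisation.

Dropping H here would discard real receptor and understate assembly. Since k may vary somewhat between forms, she should report the values as shares of immunoreactive signal. They describe this preparation under these gel conditions, and they do not establish subunit numbers, activity or proportions in living cells.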